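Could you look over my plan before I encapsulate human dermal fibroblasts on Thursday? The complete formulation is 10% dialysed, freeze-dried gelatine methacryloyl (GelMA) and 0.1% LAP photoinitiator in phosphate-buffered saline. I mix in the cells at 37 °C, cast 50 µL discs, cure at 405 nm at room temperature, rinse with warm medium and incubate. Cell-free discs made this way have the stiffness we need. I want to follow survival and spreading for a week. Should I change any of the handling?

Go ahead with your room-temperature cure and warm rinse.

That routine becomes a problem when an ink contains a small toxic comonomer, such as N,N-dimethylacrylamide. A short cure can set the gel while leaving most of that monomer free, and it harms warm cells far more than cold ones. Such gels should be cured and washed at about 4 °C before they are warmed.

Your formulation contains only dialysed GelMA, LAP and saline. Its polymerisable groups are attached to large gelatine chains, so there is no small comonomer to wash out and no reason to expect that protection from chilling. Cooling 10% GelMA before curing could also stiffen the discs, moving them away from the value you have already established.

Harvest the cells just before mixing, cast promptly and use your existing light exposure. Keep the interval between casting and curing consistent, then rinse in warm medium and incubate as planned. Run live/dead stains on days 0, 1 and 7, since an immediate stain misses delayed death, and record spreading in the same images.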